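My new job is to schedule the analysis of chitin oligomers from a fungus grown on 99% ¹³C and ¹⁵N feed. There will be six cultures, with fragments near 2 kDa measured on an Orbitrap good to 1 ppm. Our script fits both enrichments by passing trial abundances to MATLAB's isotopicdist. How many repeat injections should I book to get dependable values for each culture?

Every injection will be judged against one calculation, made well outside the territory it was built for. If a program's defaults stop being adequate there, all the replicates inherit the same error, and averaging can't remove it.

For nearly fully labeled peptides, isotopicdist with only the abundances changed can be over 5 ppm off, probably because its numerical setup presumes natural abundance. The evidence is slight, and for sugars I can only suspect the same, in either direction. But I might spend days repeating good measurements, and blame the Orbitrap for the failed matches.

The booking therefore waits on a desk check. At 100% labeling, the script should give the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, well within 1 ppm. I'll also compare it at 99% with the direct centroid calculator emass, and switch if they disagree. Then I'll fit triplicate injections of one culture at 1 ppm tolerance, confirm that the fit has a compact minimum, and let their scatter set the number.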